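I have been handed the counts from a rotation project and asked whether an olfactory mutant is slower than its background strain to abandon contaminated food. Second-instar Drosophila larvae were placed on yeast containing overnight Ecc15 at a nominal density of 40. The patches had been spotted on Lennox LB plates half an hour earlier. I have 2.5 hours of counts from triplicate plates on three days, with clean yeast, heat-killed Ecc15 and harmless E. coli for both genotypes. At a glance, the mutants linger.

Before I blame the larvae for lingering, I need to know that they had something to avoid. That becomes doubtful when the food sits on plain agar or agarose. Overnight Ecc15 is in stationary phase and apparently needs fresh nutrients to become repellent, and yeast paste alone is insufficient. On those surfaces even normal larvae stay, and I would ask for a repeat on nutrient agar.

These patches, however, spent 30 minutes on LB, which is enough, and the dose is in the fast-acting range. That concern does not apply, so I can analyze the counts as they stand.

For each plate and time, I will divide the larvae off the food by the total. I will average the triplicates within each day and compare genotypes across the three independent experiments, keeping them paired by day. I will also make the routine checks that both genotypes stay on the control foods and that the mutants crawl normally. If the lag holds up, I will report that the mutant is slower to leave Ecc15-contaminated food.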